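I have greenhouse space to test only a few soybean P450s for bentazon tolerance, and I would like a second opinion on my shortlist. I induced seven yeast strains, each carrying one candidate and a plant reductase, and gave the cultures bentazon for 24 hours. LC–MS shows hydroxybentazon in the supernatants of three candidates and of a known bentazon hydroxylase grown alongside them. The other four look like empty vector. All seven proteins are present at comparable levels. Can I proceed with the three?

Yes, go ahead with those three. A blank culture misleads when the format cannot reveal turnover of the particular herbicide. That can happen with nicosulfuron, which probably enters yeast poorly, and it remains a possibility whenever the only positive control used a different compound. Your known hydroxylase made product from bentazon itself, in intact cells, beside the candidates. The format is therefore validated for your question, and you do not need microsomes to make this shortlist.

Finish the analysis as usual. Check that each product peak stands above the empty-vector background, and confirm its identity by accurate mass and fragmentation. Record the remaining four as giving no detectable bentazon hydroxylation in 24-hour cultures, and keep that statement specific to bentazon.

Then move all three positives into plants, with matched empty-vector lines for the spray test. I would not favor one because its peak is tallest, since culture assays demonstrate turnover without giving specific activities. The greenhouse work will tell you whether that turnover is enough to protect a plant.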